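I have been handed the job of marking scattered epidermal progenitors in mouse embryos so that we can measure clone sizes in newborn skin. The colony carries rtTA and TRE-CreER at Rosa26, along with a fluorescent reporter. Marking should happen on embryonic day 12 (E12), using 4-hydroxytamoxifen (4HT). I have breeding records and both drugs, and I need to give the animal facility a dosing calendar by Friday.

Most people would begin doxycycline around E10 and increase 4HT if nothing appeared. But an idle Tet promoter can become uninducible well before then, probably through epigenetic silencing, leaving 4HT no CreER to activate. I will therefore request plug checks and start doxycycline at E3, piloting 1 mg/mL in water through E13, with 4HT still at E12. The E2–E4 window comes from retina, so I will compare E3 and E10 starts in skin at the same 4HT dose, with doxycycline-only controls. Only then will I tune the 4HT.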